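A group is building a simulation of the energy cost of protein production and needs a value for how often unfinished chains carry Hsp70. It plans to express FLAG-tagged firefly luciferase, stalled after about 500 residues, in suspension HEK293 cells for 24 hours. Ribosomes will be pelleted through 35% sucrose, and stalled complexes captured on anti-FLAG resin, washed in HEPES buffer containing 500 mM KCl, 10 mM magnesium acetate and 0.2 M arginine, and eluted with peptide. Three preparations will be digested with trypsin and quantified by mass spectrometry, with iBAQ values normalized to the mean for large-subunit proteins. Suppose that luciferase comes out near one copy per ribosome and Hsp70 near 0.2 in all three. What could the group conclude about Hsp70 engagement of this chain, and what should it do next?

The tempting reading is that 20% of these chains carry Hsp70 in cells. One luciferase per ribosome argues against dilution by empty ribosomes, and three matching preparations argue against random error. Neither excludes a reproducible bias.

The main comparison is between the lifetime of Hsp70 binding and the length of purification. ATP-bound Hsp70 releases clients in seconds, whereas the ADP form holds much longer, especially in the cold. Assume a four-hour preparation without rebinding. A two-hour half-life leaves (1/2)² = 1/4, implying a starting value of 0.2 × 4 = 0.8. A twelve-hour half-life leaves (1/2)^(1/3) ≈ 0.8, implying 0.2/0.8 = 0.25. Both half-lives are assumptions, and their disagreement means you cannot calculate a correction. The 500 mM KCl and arginine may accelerate loss further.

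Nor is 0.2 a secure lower bound, since Hsp70 could bind after lysis or to the ribosome itself, and iBAQ can err severalfold for individual proteins. Also, at roughly five residues per second, 500 residues take 500/5 = 100 seconds to make. Your stalled chains may be hours old and differently folded.

You could therefore conclude only that roughly 0.2 Hsp70 per stalled ribosome survives this purification. I would not enter that as cellular occupancy, or as an ATP cost, which also requires a cycling rate.

Next, repeat the measurement with brief crosslinking in intact cells, quenched before lysis, alongside an uncrosslinked sample. Take two precautions: mix in isotope-labelled untagged cells at lysis to reveal binding acquired in the extract, and include a tagged chain too short to expose Hsp70 sites to measure ribosomal background.

I expect crosslinking to give more than 0.2, with moderate confidence in the direction and little in the size. Since capture will be incomplete and the chain is stalled, use the result to guide a range in the simulation.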